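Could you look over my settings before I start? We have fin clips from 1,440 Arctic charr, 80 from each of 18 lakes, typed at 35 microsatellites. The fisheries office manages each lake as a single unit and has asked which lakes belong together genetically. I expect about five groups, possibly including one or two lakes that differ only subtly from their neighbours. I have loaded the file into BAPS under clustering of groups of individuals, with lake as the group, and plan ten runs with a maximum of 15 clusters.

Your settings are suitable, so go ahead.

A maximum in the hundreds can be necessary when BAPS assigns a thousand or more fish one by one, because a coarse starting division can swallow small, faintly distinct populations. You are assigning whole lakes, however. The search has just 18 objects to arrange, regardless of how many fish each contains, and a maximum of 15 lets nearly every lake start alone.

Check the lake labels and missing genotypes, then make your ten runs. Take the partition with the greatest log marginal likelihood, and see that several runs reach it. In the unlikely event that it uses all 15 clusters, repeat with 18. If two arrangements score similarly, exponentiate the difference between their scores to get their posterior odds under a uniform prior, and tell the office which lakes change places.

Finally, draw the groups on a drainage map and report your settings and best score. Describe the result as a grouping of lakes, which is what the office requested.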